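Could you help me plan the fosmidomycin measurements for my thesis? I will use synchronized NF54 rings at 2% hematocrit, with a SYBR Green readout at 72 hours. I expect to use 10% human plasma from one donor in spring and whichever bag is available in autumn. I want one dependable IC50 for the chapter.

Reserve one bag for both seasons and stay at 10%, because your IC50 depends on the medium. Even that much plasma supplies salvageable lipid, most likely geranylgeraniol, that weakens fosmidomycin. Expect delipidation to lower the value around threefold.

Measure your donor's shift in three side-by-side runs of whole and delipidated plasma, with drug-free controls. Supplement the delipidated medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Neither that medium nor AlbuMAX I eliminates salvage. Put both IC50s in the chapter, each with its plasma lot, concentration and treatment.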